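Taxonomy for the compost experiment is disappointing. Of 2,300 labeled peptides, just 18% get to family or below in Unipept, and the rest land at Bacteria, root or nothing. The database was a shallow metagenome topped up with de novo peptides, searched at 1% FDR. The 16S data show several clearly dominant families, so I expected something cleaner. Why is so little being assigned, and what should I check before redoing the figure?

Most likely, your compost organisms are poorly represented in UniProt. Unipept matches against that, regardless of your search database, and conserved peptides resolve only to high ranks. So 18% is not alarming. Start by separating unmatched peptides from those at Bacteria or root, and by source database.

1. If unmatched peptides dominate, strip modifications, equate I and L, and enable missed cleavage handling where optional. Unmatched metagenome peptides suggest novel organisms. Unmatched de novo peptides may also be sequencing errors, so estimate their FDR separately, since a pooled 1% can hide a worse subset. Wrong same-mass variants can also beat both decoys and the true sequence, and deleting them afterward won't restore it. If you filtered loosely, search again with only predictions scoring above 0.99 in Casanovo. Compost may need a different cutoff, so try several and see which spectra switch to plausible taxa.

2. If Bacteria and root dominate, you are probably seeing conserved, abundant proteins such as chaperones and elongation factors. Recompute the lowest common ancestor against your classified contigs plus genomes from the 16S families, keeping some outsiders to expose false specificity.

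3. Compare with unlabeled peptides from the same runs. If those resolve much better, inspect the labeled spectra for misidentification. The active organisms may also differ from the 16S dominants.

The best improvement is usually to classify contigs with CAT or MMseqs2 and let peptides inherit that taxonomy where all matches agree. For the figure, require two or three distinct peptides per family and show the unresolved fraction. If coverage stays thin, plot at order level or sequence deeper.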